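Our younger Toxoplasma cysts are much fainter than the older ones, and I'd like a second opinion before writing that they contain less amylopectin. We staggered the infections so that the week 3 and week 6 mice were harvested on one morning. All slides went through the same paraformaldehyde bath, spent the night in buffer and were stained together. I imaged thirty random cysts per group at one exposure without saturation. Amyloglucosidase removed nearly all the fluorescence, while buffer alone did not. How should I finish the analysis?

Your interpretation is reasonable, and you can analyze the images you have. Faint periodic acid–Schiff fluorescence can mislead when cysts have been fixed and stored in cold methanol, which reduces their signal. Yours all went from paraformaldehyde into buffer, so that explanation does not apply. They also share a slide age, and the digestion supports amylopectin as the source of the light.

Outline each cyst in its central optical section. Sort the enclosed pixels into background, low, intermediate and high classes, trying boundaries of 10, 25 and 50 on an 8-bit scale. Settle those boundaries from your histograms and apply them unchanged to both ages. Express each class as a fraction of all pixels in that cyst, so that larger cysts do not score higher merely through size. Summarize by mouse before comparing the groups.

If the fractions bear out what you see, report lower relative amylopectin at week 3 than at week 6. Small reserves are biologically plausible that early, and there is no reason to repeat the preparation.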